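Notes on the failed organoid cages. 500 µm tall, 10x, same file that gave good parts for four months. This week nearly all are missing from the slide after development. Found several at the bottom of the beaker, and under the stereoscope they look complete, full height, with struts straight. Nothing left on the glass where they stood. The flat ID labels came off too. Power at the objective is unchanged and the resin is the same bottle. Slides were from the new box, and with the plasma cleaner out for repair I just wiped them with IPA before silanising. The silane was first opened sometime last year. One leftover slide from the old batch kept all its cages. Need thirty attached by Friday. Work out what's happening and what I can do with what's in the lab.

This is adhesion failure, since the cages print intact and the old slide held. Most likely the IPA wipe left the glass unactivated, though aged silane or different glass could contribute.

I'll clean slides in acetone and IPA, then activate with UV-ozone for 20 minutes if available, or 1 M NaOH for 30 minutes, rinsing well. Next comes an hour in 2% methacrylate silane in 95% ethanol at pH 5 (acetic acid), an ethanol rinse and 15 minutes at 110 °C. I'll borrow fresher silane if possible.

Today I'll test with labels only. Water should sheet after activation and bead more after silanising; if it still sheets, the silane is suspect. Once labels hold, I'll print forty cages.

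Failing that, I'll borrow a plasma cleaner, or add wide bases starting a few microns deeper and develop without agitation.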